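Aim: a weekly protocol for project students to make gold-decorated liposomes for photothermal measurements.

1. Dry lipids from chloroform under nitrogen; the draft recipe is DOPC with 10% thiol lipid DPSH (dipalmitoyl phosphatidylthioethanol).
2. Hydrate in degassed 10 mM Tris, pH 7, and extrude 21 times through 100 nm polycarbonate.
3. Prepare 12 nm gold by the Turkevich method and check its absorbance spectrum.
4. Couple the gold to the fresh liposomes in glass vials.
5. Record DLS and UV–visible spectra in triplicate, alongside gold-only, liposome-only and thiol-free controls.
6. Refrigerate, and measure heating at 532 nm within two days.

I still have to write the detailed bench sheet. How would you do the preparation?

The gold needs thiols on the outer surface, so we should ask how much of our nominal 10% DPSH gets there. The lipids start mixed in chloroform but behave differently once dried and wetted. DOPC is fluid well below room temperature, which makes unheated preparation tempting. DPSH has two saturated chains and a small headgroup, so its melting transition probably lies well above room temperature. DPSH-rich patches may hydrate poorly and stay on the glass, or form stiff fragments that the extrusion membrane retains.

At only 10% in a well-mixed DOPC film, however, enough should be incorporated to leave plenty of outward-facing thiols.

Can the gold actually reach them? An Au–S bond needs contact. DOPC has no net charge, but DPSH has an anionic phosphate with no positive group to balance it, so our vesicles will be negative at pH 7. Citrate gold is negative too. In 10 mM Tris, the screening length is about 3 nm, much longer than the thiol headgroup. The repulsion that keeps the colloid dispersed is therefore likely to keep it off the membrane. Free gold still absorbs at 532 nm, so students could measure heating from an uncoupled mixture. Adding salt would risk aggregating the gold, which makes changing the membrane charge the better remedy.

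I would change the film to DOPC, cationic DOTAP and DPSH at about 65:25:10 by mass, and confirm a positive zeta potential after extrusion. As a starting ratio, add 100 µL of 3 mg/mL liposomes to 220 µL of stirring colloid, roughly 1 mM in gold, and stir for two hours at room temperature. Look for a modest size increase without free-gold or aggregate peaks. The thiol-free control should contain DOTAP too, since charge alone can hold gold.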